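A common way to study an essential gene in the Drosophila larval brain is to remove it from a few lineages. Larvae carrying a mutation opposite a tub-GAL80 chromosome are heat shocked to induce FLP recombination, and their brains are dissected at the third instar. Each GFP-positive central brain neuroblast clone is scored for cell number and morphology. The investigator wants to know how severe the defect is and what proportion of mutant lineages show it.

Labeled lineages arise by two routes. Recombination removes GAL80 and makes the lineage homozygous mutant. Alternatively, a neuroblast switches off its intact GAL80 transgene and passes that state to its progeny, which turn green while remaining heterozygous. These false clones can make up roughly a fifth of the total, although rates differ widely among insertions. Scoring everything green therefore weakens effects and imitates incomplete penetrance.

The remedy is to genotype each clone independently of GAL4. Stain for the gene product, or place a GAL4-independent marker distal to the FRT on the GAL80 arm and require its loss. Brightness, shape, and a second UAS reporter cannot separate the two routes. Call genotypes blind to phenotype, analyze the verified mutants, and report how many clones failed.

Also count neuroblast clones per lobe, including empty lobes, in siblings without heat shock (b) and in induced larvae (m). The ratio b/m estimates the false fraction. If about that share of labeled clones looks normal, the mutation may be fully penetrant.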